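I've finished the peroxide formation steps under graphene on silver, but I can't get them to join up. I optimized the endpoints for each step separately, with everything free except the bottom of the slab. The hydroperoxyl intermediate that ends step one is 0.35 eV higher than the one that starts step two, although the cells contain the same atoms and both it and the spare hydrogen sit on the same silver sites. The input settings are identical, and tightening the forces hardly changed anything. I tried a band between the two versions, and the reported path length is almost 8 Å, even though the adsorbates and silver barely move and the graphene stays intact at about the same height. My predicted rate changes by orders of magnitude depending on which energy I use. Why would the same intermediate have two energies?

Most likely the graphene has slid sideways, leaving your two versions in different registries. Path length combines all atomic displacements, so 60 carbons each moving 1 Å gives almost 8 Å. Sliding forces are tiny, so tighter relaxation won't reconcile them.

Overlay the structures from above and subtract the carbon coordinates, allowing for periodic wrapping. A common shift confirms it. If the sheets coincide, check for reordered carbons, which would explain the length but not the energy, and compare their buckling.

Don't use either rate until the steps join. Rebuild all endpoints from one optimized starting structure by moving only the reacting atoms. A real sheet may or may not slide, so run the pathway twice: fully relaxed, tracking the shift, and with every carbon's x and y fixed at their starting values. Leave z free so the sheet can lift over adsorbates.

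Solve the kinetics separately for each series, never mixing energies, and include reactant entry and product escape at edges or defects, which may control the rate. Trust what both series agree on, and report the rest as ranges.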